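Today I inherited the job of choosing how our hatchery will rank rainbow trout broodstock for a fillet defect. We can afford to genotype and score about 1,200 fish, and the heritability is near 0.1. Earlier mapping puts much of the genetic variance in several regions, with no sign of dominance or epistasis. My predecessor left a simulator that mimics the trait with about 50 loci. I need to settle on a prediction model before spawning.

Most people would reach for GBLUP, reasoning that 1,200 noisy records cannot support anything more flexible. But its equal prior variance for every marker makes almost no use of those few important regions. A random forest can keep splitting on markers near them, with no interactions needed. At around 50 QTL it can come out ahead, and a small, weakly heritable dataset like mine favours it.

My biggest uncertainty is therefore the number of loci. Forests lose somewhat more than 0.1 in accuracy between tens and thousands of QTL, while GBLUP stays nearly level. I will simulate nested sets of 50, 100 and 5,000 and check which resembles our mapped regions in variance explained.

I will tune on a spare replicate, run both models on 20 shared replicates, and correlate predictions with the offspring's true breeding values. Paired differences and their standard errors should reveal any modest gain. My expectations come from limited livestock simulations, so trout need this check. I will include Bayesian variable selection too, because it also exploits sparsity.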